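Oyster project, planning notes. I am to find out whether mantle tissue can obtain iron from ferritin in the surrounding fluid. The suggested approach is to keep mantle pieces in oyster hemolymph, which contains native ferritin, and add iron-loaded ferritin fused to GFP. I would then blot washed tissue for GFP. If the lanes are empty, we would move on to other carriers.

My blot would follow the tag, but my question concerns the metal. Those can give different answers. Cultured Drosophila prothoracic glands, iron-starved through AGBE knockdown, show clear relief with hemolymph from iron-fed ferritin-GFP larvae and yet contain no detectable GFP. Ferritin is the best guess for the carrier there, since free iron fails and transferrin-depleted hemolymph still works.

I can't assume that oyster mantle does the same. If it does, though, empty lanes would send us away from a real iron source, so I need an iron measurement from the start.

I'll divide each oyster's mantle among medium alone, hemolymph, and hemolymph with the tagged ferritin. After washing the pieces identically, I'll measure iron per milligram of protein alongside the blot. If iron rises, my first follow-up will be to remove ferritin from the hemolymph and compare it with a mock-treated portion. Untagged iron-loaded and iron-free ferritin will then test whether the protein is enough by itself.

I'll book the iron analysis now and keep ferritin on our list until those measurements are in.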